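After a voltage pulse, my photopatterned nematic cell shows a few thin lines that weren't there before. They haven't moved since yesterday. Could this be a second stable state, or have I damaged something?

Most likely you've made disclination lines, and the cell is fine. A pulse can leave domains of opposite tilt or different twist, whose boundaries get pinned on the pattern or spacers. That can be a long-lived second state, though sitting still doesn't prove it.

Photograph them, heat about 10 °C above the clearing point, and cool slowly with the field off.

- If they vanish, the state was metastable. Repeat the pulse: the same lines each time suggest pattern-defined bistability, while random positions suggest accidental trapping.
- If they return in place, suspect surface memory or altered alignment. Try a longer anneal, then rewrite or replace the cell.
- Marks still visible when isotropic, with the analyzer out, indicate debris or electrode damage.

Use balanced AC bursts next time, and filter blue from the lamp, since it can rewrite azo layers.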